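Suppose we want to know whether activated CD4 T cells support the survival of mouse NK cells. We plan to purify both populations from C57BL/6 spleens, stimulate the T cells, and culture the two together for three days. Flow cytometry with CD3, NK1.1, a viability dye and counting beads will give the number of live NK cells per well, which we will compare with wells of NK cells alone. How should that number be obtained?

Start from what a gate counts. If a well holds N live NK cells and a fraction f of them stain for CD3, a CD3-negative gate reports N × (1 − f).

In NK-only wells, f is essentially zero. In mixed wells, it depends on what contact does. Human NK cells cultured with activated autologous CD4 T cells take up CD3 from them, putting f at roughly 0.05 to 0.40, and many also stain dimly for CD4. This is established for human cells, so treat it as possible in mouse cultures.

The measured ratio of mixed to NK-only wells is therefore the true ratio multiplied by (1 − f). Any transfer would shrink a survival benefit, or even make it look like harm. To remove that factor, identity must rest on something assigned before the cells meet.

Stain the purified NK cells with 5 µM CFSE for 10 minutes at room temperature, wash, and plate both conditions. At harvest, record CD3 without excluding on it. Take N from all live, CFSE-positive singlets, including those dimmed by division, and scale it with the counting beads.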